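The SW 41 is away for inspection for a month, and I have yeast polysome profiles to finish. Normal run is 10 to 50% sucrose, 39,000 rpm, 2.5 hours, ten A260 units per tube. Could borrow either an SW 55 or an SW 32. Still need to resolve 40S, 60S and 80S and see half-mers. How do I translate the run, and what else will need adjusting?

I'd borrow the SW 55 and start with the same 10 to 50% sucrose at 50,000 rpm for about 70 minutes at 4 °C. Run time scales with the k-factor, adjusted for speed squared. The SW 41 is about 124 at full speed, or 137 at your 39,000 rpm, while the SW 55 is about 48, or 58 at 50,000 rpm. That converts 150 minutes to about 64, with a little extra favouring subunit separation. Treat this as a starting point and run a pilot.

The tubes hold about 5 mL, so load three to four A260 units in 100 µL or less. A thin sample layer matters because the shorter gradient costs some resolution, and half-mer shoulders disappear first. Keep the buffer, magnesium and cycloheximide unchanged. Use the gradient maker's program for that tube, check that your fractionator has the right holder and piston or piercing fitting, and roughly halve the collection speed. Scale fractions to about 40% of their usual volume.

For the pilot, use a lysate that you know shows half-mers. If 40S, 60S and 80S are crowded near the top, add 15 to 20 minutes. If heavy polysomes are pelleting, shorten the run, and if peaks are well placed but broad, load less. If half-mers still merge with their neighbours, try 7 to 47% sucrose or a longer spin, accepting some loss of the heaviest polysomes.

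The SW 32 is better if you need lots of material from the fractions or cannot fractionate the small tubes. Its k-factor is about 204, giving roughly 3 hours 45 minutes at 32,000 rpm. With the 38.5 mL tubes, load 25 to 30 A260 units in about 0.5 mL. Either way, rerun your wild-type control alongside the samples, since polysome to monosome ratios won't compare reliably between rotors.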